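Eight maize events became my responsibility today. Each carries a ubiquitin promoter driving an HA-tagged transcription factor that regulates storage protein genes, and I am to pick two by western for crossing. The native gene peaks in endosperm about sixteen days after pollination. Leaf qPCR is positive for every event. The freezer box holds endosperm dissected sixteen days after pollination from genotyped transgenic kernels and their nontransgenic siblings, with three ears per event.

Could a good event look empty with this material? That happens when a regulator is transcribed everywhere but broken down in the organ chosen for convenience, typically a leaf, while it accumulates where its own gene is active. These tubes contain endosperm at the native peak, which is what I would have asked for. Leaves were used only for RNA. I can run an ordinary screen without collecting other organs or setting up inhibitor treatments.

1. I'll check the labels against the genotyping records and keep the three ears separate, so that I can see variation within each event.
2. I'll grind the endosperm frozen, extract in denaturing buffer with protease inhibitors and spin out the starch before heating.
3. I'll measure protein with a detergent-compatible assay and load equal amounts. Each gel gets nontransgenic endosperm to reveal background bands, a known HA-positive extract to confirm detection, and one shared sample to link the membranes.
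4. After transfer, I'll image a total protein stain, probe with anti-HA and look for a band near the predicted fusion size that the siblings lack.
5. I'll quantify unsaturated images, correct for loading and compare events across their ears. Any lane with poor loading or transfer gets repeated.
6. I'll choose two events with clear, consistent, full-length bands and retain seed of the rest. If the controls work and an event is repeatedly weak beside the others, I'll read it as a low accumulator and rank it accordingly.

My report will say that the ranking describes abundance. Whether the fusion functions is a separate question, as with any tagged protein, and needs mutant complementation or a comparison with the untagged version. I can start grinding tomorrow morning.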